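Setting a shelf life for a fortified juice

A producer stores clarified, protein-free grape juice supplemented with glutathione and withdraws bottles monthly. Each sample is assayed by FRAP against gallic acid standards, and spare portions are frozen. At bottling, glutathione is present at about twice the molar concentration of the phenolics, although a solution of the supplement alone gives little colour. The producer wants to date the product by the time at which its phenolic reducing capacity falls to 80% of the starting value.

FRAP readings arise when a sample reduces an iron(III) complex to its blue iron(II) form. Small thiols do this poorly alone, yet a twofold excess can roughly double the signal of an accompanying phenol, and some pairs approach fivefold. If glutathione oxidises during storage, this inflation changes. The reading can therefore fall while the phenolics remain intact, giving too short a shelf life.

Dividing by the initial reading cannot cancel a changing bias. Subtracting a glutathione blank misses the interaction, and allowing one or two electrons per thiol tends to underestimate it. Rebuild the storage curve as follows.

1. Assay gallic acid and glutathione separately and together at several ratios, with matching final concentrations. Calculate the percentage bias as 100 × (mixture − sum)/sum.
2. Choose a masking dose of 2.5 moles of mercury(II) acetate per mole of thiol. For stored samples of unknown thiol content, run a dose series and select the clear plateau. Below one equivalent masking is incomplete, and above 2.5 turbidity appears. Both raise absorbance. Mercury is highly toxic, and all residues are hazardous waste.
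3. Verify that mercury does not shift the blank and that a masked standard mixture agrees with gallic acid alone within about 10%. Check spiked juice too, because the approach rests on a few pure compounds.
4. Mask samples from every date, including bottling, before adding FRAP reagent. Read after six minutes at room temperature and convert to gallic acid equivalents.
5. Calculate retention as 100 × masked value at that date/masked initial value.
6. Plot retention for replicate bottles against time and interpolate the crossing at 80%. If it has not been reached, continue storage.

A specification for total capacity, including glutathione, would instead call for unmasked CUPRAC, a copper-based assay in which the contributions are approximately additive.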